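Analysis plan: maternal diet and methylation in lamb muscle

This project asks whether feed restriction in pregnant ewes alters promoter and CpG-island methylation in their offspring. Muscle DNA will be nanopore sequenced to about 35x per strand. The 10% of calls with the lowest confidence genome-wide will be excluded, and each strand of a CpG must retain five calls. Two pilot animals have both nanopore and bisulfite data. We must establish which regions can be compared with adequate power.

Usable coverage will be counted by genomic context in the pilot animals. A model built on mean depth would predict negligible loss, whereas rejected calls concentrate at certain sites. We provisionally allow for losing about 10% of island sites to the filter. This allowance is uncertain in sheep, and the pilot counts will replace it.

With the threshold fixed across the genome, we will tabulate total calls N and retained calls V per strand. Filter dropout equals the number of sites with N ≥ 5 and V < 5, divided by all sites in that context. Contexts will be islands, GC-content bins, and promoters above and below an observed-to-expected CpG ratio of 0.6. Sites with N < 5 will be listed separately. Power will come from the observed V in target regions.

Diet effects will be estimated with and without surviving sites flagged for (N − V)/N > 0.10. Because unmethylated sites seem to be lost preferentially, inflating averages, we will examine bisulfite values separately for lost, flagged and unflagged sites. If key promoters suffer, we will evaluate a looser cutoff or a different caller before buying more depth.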